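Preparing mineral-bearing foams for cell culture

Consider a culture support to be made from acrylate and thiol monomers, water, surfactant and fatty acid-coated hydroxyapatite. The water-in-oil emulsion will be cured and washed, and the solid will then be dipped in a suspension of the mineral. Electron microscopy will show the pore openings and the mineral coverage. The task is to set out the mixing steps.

The pores of an emulsion-templated foam are casts of its water droplets, so they reflect the ingredients present up to the time of cure. When coated hydroxyapatite and a little surfactant stabilize those droplets together, their order of addition matters. Introducing the surfactant just ahead of the final water gives a stable emulsion and, with moderate particle loading, linked pores. Preliminary observations associate premixing with instability and final addition with closed pores. Since laboratories obtain differing results, workers using both stabilizers should compare the three orders for themselves.

In the present preparation, however, the mineral arrives after the polymer has set. It takes no part in emulsification and cannot affect how the droplets form. The surfactant must stabilize them unaided from the first addition of water.

The conventional procedure therefore applies. Dissolve the surfactant in the monomers, mix in the water gradually, and cure. Then wash the foam, apply the mineral, and examine a fracture surface for coverage and openings.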